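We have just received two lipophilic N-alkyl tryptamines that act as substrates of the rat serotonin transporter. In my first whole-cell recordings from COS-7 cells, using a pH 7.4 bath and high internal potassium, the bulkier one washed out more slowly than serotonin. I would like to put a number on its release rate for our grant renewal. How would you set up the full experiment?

Run everything at bath pH 5.5 from day one, limiting how much tryptamine enters as neutral base. Even then, distrust slow decay in buffer, because stored compound can emerge and reactivate transporters. Move directly from barely saturating substrate into 100 µM cocaine, still at pH 5.5, within 100 ms, and fit one exponential. Handle serotonin the same way. With rebinding blocked, the rates may become indistinguishable, leaving release unresolved. Only a remaining gap supports slower release or a slower conformational change. Outcomes elsewhere are inconsistent, so confirm the effect with blocker-free controls.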